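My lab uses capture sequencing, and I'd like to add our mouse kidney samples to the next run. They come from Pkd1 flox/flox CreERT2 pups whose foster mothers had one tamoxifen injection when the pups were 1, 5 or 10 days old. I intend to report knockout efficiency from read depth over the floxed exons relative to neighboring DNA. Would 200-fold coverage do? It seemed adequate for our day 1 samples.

That coverage is unlikely to serve the oldest group. Measured deletion after dosing through milk can shrink to around 1% beyond the first week, well below what scaling for pup size suggests. At 200-fold coverage, you would be looking for two missing reads amid much larger fluctuations.

Depth also shares a weakness with any inside/outside copy comparison. Excised exons may survive as circles, get captured and count as undeleted. Deeper sequencing cannot correct that.

Add probes for the recombined junction, and use molecular barcodes to count independent fragments. Calibrate recovery with known mixtures of recombined and intact DNA, including 0%, 0.5%, 1% and 25%. For your homozygotes, percent deletion is 100 times the junction count divided by the count at an outside reference position, corrected by that calibration.

Do this for all three induction days, alongside uninduced controls. For day 10, aim for at least 10,000 informative molecules, which should yield about 100 junctions at 1% and roughly 10% counting error. Late efficiency is poorly established, so keep DNA in reserve in case yours is lower.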